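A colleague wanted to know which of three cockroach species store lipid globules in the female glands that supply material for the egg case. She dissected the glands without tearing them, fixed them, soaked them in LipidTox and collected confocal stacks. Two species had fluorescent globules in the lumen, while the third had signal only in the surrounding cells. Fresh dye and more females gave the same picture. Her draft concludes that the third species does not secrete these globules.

The draft should list the third species as unresolved. In an undamaged gland, the dye has to pass through the wall, and related species need not be equally permeable. Her repeat would reproduce any such barrier. The two positives vouch for the reagent and microscope, while the cellular signal leaves entry into the lumen untested.

The decisive addition is to cut open fixed glands and stain the exposed secretion. She should verify in bright-field that it has stayed in place, then image close to the cut. A positive species, cut in the same way, will reveal whether handling destroys the globules. Detergent is a poor substitute because it can extract lipid.

She should also inspect the lumen by differential interference contrast, ideally in living glands, and try LysoTracker Deep Red at 1:100 for an hour on opened ones. That dye is not lipid-specific, and she should check that it labels the globules in her positive cockroaches.

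LipidTox-positive globules after cutting would reverse her conclusion. If both dyes are negative and no similar globules are visible, she can report no detectable neutral lipid structures. Conflicting results remain unknown.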